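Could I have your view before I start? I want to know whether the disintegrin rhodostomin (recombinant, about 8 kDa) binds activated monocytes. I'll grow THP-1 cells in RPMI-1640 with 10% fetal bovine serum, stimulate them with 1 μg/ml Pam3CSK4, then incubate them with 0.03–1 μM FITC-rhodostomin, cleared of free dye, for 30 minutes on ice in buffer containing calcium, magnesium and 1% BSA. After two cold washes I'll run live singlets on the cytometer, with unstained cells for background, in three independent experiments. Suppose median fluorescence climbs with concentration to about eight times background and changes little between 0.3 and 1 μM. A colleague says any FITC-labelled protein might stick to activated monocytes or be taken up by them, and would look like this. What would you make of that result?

Your colleague's two mechanisms both exist, so I would ask what curve each predicts. Uptake needs membrane traffic, which nearly stops on ice, and live gating removes the leaky cells that soak up labelled protein. Fluid-phase uptake would also rise in proportion to concentration. Weak sticking should be roughly linear over this range too, and it has to compete with about 150 μM BSA, a 150-fold excess over your top dose. If either dominated, going from 0.3 to 1 μM would roughly triple the signal above background. Even a linear component supplying a third of that signal at 0.3 μM would raise it by nearly 80%, so a nearly flat curve leaves little room for one.

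Could the plateau be false because something runs out? Assuming a million cells in 100 μl and roughly 100,000 sites per cell, you have about 2 nM of sites against at least 30 nM of ligand, so depletion is minor. Eight times background should also be far below the detector's ceiling.

Bound rhodostomin could dissociate during the washes, since a ligand with an affinity near 100 nM may stay on for only seconds to minutes. However, that would remove a similar fraction at each concentration, lowering the curve without creating a plateau. Along with possibly incomplete equilibration on ice, it means the midpoint is only an apparent affinity.

I would read your result as saturable binding of rhodostomin to the surface of activated THP-1 cells, with half-maximal binding below 0.3 μM. General stickiness or uptake is an unlikely explanation, so go ahead. An RGD-binding integrin such as αvβ3 or α5β1 is the likeliest site, although the curve cannot identify it. Adding a tube with 50- to 100-fold unlabelled rhodostomin and one with EDTA would confirm that binding is independent of the label and needs divalent cations. You would need unstimulated cells only to claim that activation increases binding.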